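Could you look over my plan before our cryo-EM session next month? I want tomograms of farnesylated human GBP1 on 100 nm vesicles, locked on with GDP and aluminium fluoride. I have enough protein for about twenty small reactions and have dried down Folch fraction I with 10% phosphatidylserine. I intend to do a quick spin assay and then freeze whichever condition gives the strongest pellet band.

Picking the biggest pellet on anionic lipid is standard, but here it would probably select free GBP1 polymers. They sediment unaided, and they dominate on Folch even with extra phosphatidylserine.

1. Above all, make new films from brain polar lipid extract. Folch with 25% cholesterol is your fallback. Labs disagree somewhat on these preferences, so test your existing mixture in parallel.

2. Combine 10 µM GBP1 and 0.5 mg/ml vesicles in buffer with magnesium. Activate for 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF.

3. Replace the spin with FRET, pairing Alexa Fluor 488 near the C-terminus with 0.5% rhodamine-PE. Using 495 nm excitation, subtract direct acceptor emission and look for activation to raise I590/(I590 + I520). Titrate protein until that ratio levels off.

4. Screen tenfold dilutions in negative stain, including a lipid-free sample. You want vesicles bordered by a layer about 28 nm deep. Loose discs near 59 nm wide and striped stacks are polymers.

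Freeze the condition that passes both checks.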